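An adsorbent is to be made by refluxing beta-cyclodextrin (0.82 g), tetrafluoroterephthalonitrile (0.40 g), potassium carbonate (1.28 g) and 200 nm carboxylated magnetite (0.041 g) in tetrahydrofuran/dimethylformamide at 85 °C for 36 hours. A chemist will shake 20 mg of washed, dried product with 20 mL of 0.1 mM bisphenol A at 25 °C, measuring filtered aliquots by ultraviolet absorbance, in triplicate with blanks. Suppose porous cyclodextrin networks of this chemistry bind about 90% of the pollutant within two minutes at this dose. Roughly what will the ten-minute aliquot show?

Let's follow a bisphenol A molecule into the flask. It is one of 2 µmol, about 0.46 mg, dissolved as a neutral, fairly hydrophobic species. Around it is 20 mg of powder carrying, at a rough estimate, 10 µmol of cyclodextrin cavities. Within seconds, shaking brings it to a particle, and over the next minute or two it diffuses through the pores and settles into a cavity or against an aromatic linker.

Could it find the way blocked by magnetite? We have 0.041 g against 1.22 g of monomers, or about 3% of the feed that can become product. Even a poor polymer yield would raise that only to roughly 10 to 15% by mass, and much less by volume because magnetite is dense. At 200 nm, the particles are far too large to enter the nanometre-scale pores, so they sit as scattered inclusions. Their carboxylates are also too few to upset the crosslinking. Losing even 15% of the sorbent would move removal only from 90% to about 88%, and uptake would have to slow roughly fivefold before we noticed much at ten minutes.

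From minute two to minute ten, our molecule may hop between sites, but nothing drives net release. The temperature is steady, there is no competing solvent, and washing has removed the carbonate that might otherwise ionise it. At sampling, a bound molecule stays on the filter with its particle, while a free one passes to the cuvette. Filtering does not dilute the solution, so it gives the bound molecule no reason to leave.

We should therefore see about 90% removal at ten minutes, essentially the plateau. That leaves roughly 0.01 mM bisphenol A, with a blank-corrected absorbance near 276 nm about a tenth of the starting value, and an uptake of about 20 mg per gram.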